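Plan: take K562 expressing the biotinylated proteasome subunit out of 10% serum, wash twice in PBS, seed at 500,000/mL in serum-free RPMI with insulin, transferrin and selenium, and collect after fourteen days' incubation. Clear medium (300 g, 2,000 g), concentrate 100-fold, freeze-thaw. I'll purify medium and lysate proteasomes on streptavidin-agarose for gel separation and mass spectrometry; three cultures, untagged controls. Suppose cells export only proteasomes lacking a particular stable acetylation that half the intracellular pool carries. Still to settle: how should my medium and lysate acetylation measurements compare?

Streptavidin captures tagged proteasomes regardless of how they reached the medium. The spins remove cells and large debris, but leave soluble proteasomes released by dead cells. Selective export alone would give no acetylation in the medium against about 50% in lysate, provided leakage were much smaller than export.

That condition will fail here. K562 seeded at 500,000/mL will reach saturation within a few days, and fourteen days without feeding will exhaust the medium and kill many cells. Proteasomes are abundant and stable, so this lysis will probably swamp export. Untagged controls cannot correct for it, and all three cultures will share it.

Expect substantial acetylation in the medium, probably approaching the lysate's roughly 50%. If lysis supplied 80% of the medium's proteasomes, for example, the reading would be about 40%, largely hiding the selectivity.

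Change the collection to roughly 24 hours from healthy, serum-free-adapted cells. Measure viability, and compare the fraction of lactate dehydrogenase released with the fraction of proteasomes released before attributing anything to export.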